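A large change in one part of a system can become a negligible change in the total. Enzymologists following a fluorescent version of ATP sometimes see no trace of a step in the reaction. Probably the glow gained as the enzyme changes shape is offset by the glow lost as it releases its product.

Neuroscientists have a related accounting problem. When light stimulation and whisker touch coincide, some mouse neurons respond with about the sum of the separate effects, while others give less. The reason is unknown, but a single average understates the shortfall in one group and invents it in the other.

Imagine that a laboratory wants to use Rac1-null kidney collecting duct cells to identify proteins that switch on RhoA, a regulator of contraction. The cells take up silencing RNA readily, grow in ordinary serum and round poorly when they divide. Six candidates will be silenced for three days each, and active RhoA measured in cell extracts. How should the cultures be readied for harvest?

An extract is another total, in which the commonest cells have the loudest voice. Cells preparing to divide correspond to the hidden reaction step or the affected neurons. Nothing has to cancel their signal, since being outnumbered is enough. Silencing the very protein that drives RhoA in those cells could barely shift the reading, and the best candidate would be discarded.

In this line, the excess activity caused by Rac1 loss appears in G2, the stage before mitosis, while unsynchronized extracts look normal. The laboratory should hold cells in G2 with the inhibitor RO-3306, at about 9 µM for 16–20 hours, and extract them immediately. Unsynchronized cultures and cultures stopped at the start of DNA replication belong alongside. Each knockdown should then be compared with mock-silenced mutants and normal cells within the same condition, across at least three experiments.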